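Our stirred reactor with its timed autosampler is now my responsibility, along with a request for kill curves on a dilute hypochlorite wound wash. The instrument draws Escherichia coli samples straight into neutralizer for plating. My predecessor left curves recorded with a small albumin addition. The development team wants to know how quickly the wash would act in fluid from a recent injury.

Each curve arises from a race between chlorine killing cells and organic matter consuming chlorine. The kind of matter counts more than total protein. Sparse albumin exaggerates killing relative to equally diluted exudate, whereas albumin with erythrocytes can suppress it too far. Exudate's peptides probably explain the mismatch.

I will therefore charge the vessel with one part cells in 20 g/L peptone broth and one part 3 g/L albumin, adding eight parts wash two minutes later. That leaves 2 g/L peptone and 0.3 g/L albumin. Since this approximation is lightly validated, I will also record a curve with acute exudate.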